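How much does being present prove? I've read that in ageing mutant flies that fly badly, nerve branches on the flight muscles often stay long while their synapses deteriorate. The standard stain shows nerve membrane regardless, so one has to stain for synaptic proteins too.

Likewise, malaria cysts in a mosquito's gut are taken to promise an infectious insect. In the heat, many of these infections never reach the salivary glands, so the glands need examining. Both signs survive the failure of something further along.

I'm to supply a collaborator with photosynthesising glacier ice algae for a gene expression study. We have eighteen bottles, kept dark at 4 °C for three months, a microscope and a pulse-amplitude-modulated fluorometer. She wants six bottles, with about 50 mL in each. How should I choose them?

The quick choices, pigment and dark-adapted Fv/Fm, both show only that equipment remains. They are my stained branches and gut cysts, while electron flow under light is my salivary gland. Relying on them, I could send idle cells whose transcripts would be published as those of active ones.

Long-stored ice algae can give a field-like Fv/Fm of about 0.5 without detectable electron transport. I'll therefore dark-adapt a sample from each bottle for ten minutes, then run a rapid light curve of nine 20-second steps to about 3,500 µmol photons m⁻² s⁻¹. Only bottles with measurable transport go out labelled active. For any with just a ratio, I'll write "variable fluorescence persists".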